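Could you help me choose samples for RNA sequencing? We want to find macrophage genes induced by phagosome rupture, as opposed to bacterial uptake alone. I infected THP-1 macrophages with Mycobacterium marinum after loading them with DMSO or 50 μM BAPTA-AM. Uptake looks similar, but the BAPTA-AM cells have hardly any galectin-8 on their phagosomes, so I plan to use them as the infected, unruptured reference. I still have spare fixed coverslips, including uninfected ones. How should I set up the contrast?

Your unruptured reference is defined by galectin-8 in chelated cells. Galectin-8 recruitment can require local Ca²⁺ leakage, so those phagosomes may be ruptured yet unlabelled.

Before sequencing, co-stain the spares for galectin-3, whose recruitment survives chelation. Count its positive compartments per cell independently of galectin-8, subtract each treatment's uninfected mean, and compare treatments within experiments. Score galectin-8 separately as a response.

If galectin-3 holds or rises, abandon this contrast, because both groups contain ruptured phagosomes. If it falls, confirm protection by preloaded dextran release, since galectin-3 favours extensive damage.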